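Empty plates could be hastily read as meaning that no Bacillus mutant tolerates diamide. Yet a dose of this oxidant that only delays liquid cultures can stop every colony, probably because crowded cells consume it together while isolated ones face continual resupply.

I also read that a warming chamber set to give ordinary laboratory mice a fever overheats C58/J mice, despite their lower resting temperature. Their hyperactivity might explain it, though this is untested. Both settings describe their original subjects more than the new ones.

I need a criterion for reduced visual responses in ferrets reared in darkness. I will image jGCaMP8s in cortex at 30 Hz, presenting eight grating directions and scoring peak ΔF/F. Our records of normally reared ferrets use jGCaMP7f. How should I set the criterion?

Those records are my liquid culture or ordinary mouse, and would pull my expectation toward the old indicator. Here I suspect that would make the criterion too lenient, letting impaired ferrets pass.

The direction has to be looked up. With gratings at 30 Hz in mice, jGCaMP8s peaks at about 1.9 times jGCaMP7f, whereas jGCaMP8f manages 0.4, although both are better at single spikes. Fast signals lose peaks between frames and probably build up less.

I cannot assume 1.9 in ferrets. I will record normally reared jGCaMP8s animals with the same gratings, frame rate and analysis, and base the criterion on their per-animal scores.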